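A cytometrist would naturally expect cells with more surface fat transporter to absorb more fat. Among mouse abdominal macrophages stained cold for CD36, however, the dimmer subset absorbs more. It possibly holds a reserve inside and moves it outward at body temperature.

The immune receptor CD16a offers a second surprise. A drug that stops it being cut from cells protects it in the blood of antibody-treated mice, while levels within tumours can fall. Altered production and inward traffic are the probable reasons. Both stains report what occupies one location, without revealing the movements that set that amount.

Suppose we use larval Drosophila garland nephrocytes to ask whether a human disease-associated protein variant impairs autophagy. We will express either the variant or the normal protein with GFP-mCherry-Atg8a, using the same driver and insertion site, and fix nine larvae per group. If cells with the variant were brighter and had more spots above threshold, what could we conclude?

Once more, a level is standing in for a rate, and slow departure can pass for plentiful arrival.

| Case | Amount seen | Unseen influence |
|---|---|---|
| Macrophages | Surface CD36 | Possible internal storage |
| Immune cells inside tumours | Surface CD16a | Probable changes in synthesis and internalisation |
| Nephrocytes | Remaining reporter | Probable rapid digestion |

The bright cells may have stopped consuming their reporter. Calling them more autophagic could hide the very defect we are seeking.

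In this tissue, turnover appears fast enough that large autophagic vesicles cannot be scored, and mCherry is undependable. Set the spots aside and compare background-subtracted, whole-cell GFP, averaged per larva and divided by the normal-protein mean. A decrease suggests more autophagy, so our supposed increase would suggest less. Because this pattern is not seen consistently across labs, check that Atg5 knockdown raises GFP and Tor knockdown lowers it. Then confirm the defect by electron microscopy.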